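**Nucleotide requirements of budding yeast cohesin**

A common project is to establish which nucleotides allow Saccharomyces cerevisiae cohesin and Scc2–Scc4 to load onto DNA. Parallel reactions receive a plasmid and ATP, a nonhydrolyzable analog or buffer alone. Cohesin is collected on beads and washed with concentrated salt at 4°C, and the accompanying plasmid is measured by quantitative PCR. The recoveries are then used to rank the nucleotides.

Give the washed beads a prolonged, warm incubation in high salt before ranking anything. Begin with 60 minutes at 32°C in 500–750 mM NaCl, free of nucleotide, and hold an equal portion on ice. Collect the supernatants, wash cold, rinse in about 100 mM NaCl and elute. Twice the DNA in the warmed portion, divided by total input, gives the loaded fraction, which is judged against the buffer-only reaction.

Cold recovery measures total entrapment. When hydrolysis is prevented, DNA can remain in a channel formed by the loader and Smc3, short of the main ring. Because this channel holds circles in cold salt and lets linear DNA slip out, even a linearization control makes hydrolysis seem unnecessary. Warm salt empties the channel while leaving most loaded cohesin in place.

These conditions rest on fission yeast proteins and need recalibration for other species. Select a time at which analog recovery has plateaued and ATP recovery persists, and confirm that the beads retain cohesin. Examine each analog separately, since not all engage the ATPase heads alike.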